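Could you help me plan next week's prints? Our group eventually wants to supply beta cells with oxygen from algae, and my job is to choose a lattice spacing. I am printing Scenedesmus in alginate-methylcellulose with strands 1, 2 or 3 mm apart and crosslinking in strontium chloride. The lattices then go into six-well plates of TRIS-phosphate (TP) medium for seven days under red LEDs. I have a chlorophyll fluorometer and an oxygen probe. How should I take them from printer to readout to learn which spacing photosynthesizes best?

You can move your lattices directly from the crosslinking bath into their culture wells.

That transfer is dangerous when the wells hold an RPMI-based medium for mammalian cells. Printed Scenedesmus can then die over several days despite looking normal at first, so it needs five minutes in TP immediately after crosslinking. Your wells already hold TP, and the lattices stay in it all week. A separate soak would add nothing.

1. Print all three spacings from one batch of ink, keeping cell density and strand diameter constant. Make several lattices of each design and record the amount of ink in each.
2. Crosslink for ten minutes in 70 mM SrCl₂, staggering the starts so that every lattice gets the same time.
3. Remove the bath and cover each lattice completely with the same volume of TP. Concern about strontium phosphate is no reason to change medium, as these gels should remain intact.
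4. Incubate at your strain's usual temperature under about 100 µmol photons/m²/s of red light. Distribute the designs across the plates so that none gets all the brightest positions.
5. On days one, four and seven, photograph the lattices to follow greening. Record steady fluorescence in the light, F, and the maximum during a saturating pulse, Fm′. Calculate photosynthetic yield as Y(II) = (Fm′ − F)/Fm′, using the same illumination throughout.
6. On those days, also measure how quickly dissolved oxygen rises in a closed, illuminated vessel of TP. Divide by the amount of ink, since tighter lattices may simply contain more algae.
7. Repeat with independently grown cultures, and choose the spacing that produces the most oxygen while holding its shape and yield.

With handling kept equal, you can read consistent differences between the groups as effects of the design.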